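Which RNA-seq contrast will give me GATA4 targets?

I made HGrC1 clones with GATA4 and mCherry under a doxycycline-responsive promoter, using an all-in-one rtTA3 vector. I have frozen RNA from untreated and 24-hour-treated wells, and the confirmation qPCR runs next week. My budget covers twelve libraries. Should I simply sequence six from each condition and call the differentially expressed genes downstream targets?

Hold the order, because both groups probably overexpress GATA4. HGrC1 retains the Tet-Off activator tTA from its immortalization. That protein turns your promoter on in untreated wells, and doxycycline merely replaces it with rtTA3. Real targets would largely cancel out of your contrast, leaving a list that may mostly reflect the drug. Switching to tetracycline-free serum cannot fix this, as tTA works best without tetracyclines.

The useful comparison is likely to be several GATA4 clones against several mCherry-only clones, selected identically and all grown without doxycycline. Work through the following before committing.

First, look up how the line was built, noting every added regulator and what controls the immortalizing genes.

Second, transfect the parental line with a Tet-responsive reporter that has no rtTA. Bright signal that falls with doxycycline points to resident tTA. If you also use PCR, test parental material, since primers may pick up the related rtTA3.

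Third, extend your qPCR to treated and untreated wells at 0, 24 and 48 hours. Subtract reference Ct from transgene Ct to get ΔCt, then calculate induction as 2^(untreated ΔCt − treated ΔCt). Examine untreated ΔCt and mCherry directly, because normalized values conceal a high baseline. An unchanged, plentiful transcript suggests constitutive expression, whereas an unchanged, scarce one suggests a delivery or activation failure. Your original contrast only works if untreated expression is a small fraction of treated expression.

Fourth, count parental cells grown with and without the drug. If tTA drives their immortalizing genes, doxycycline could alter proliferation, and you might mistake cell-cycle genes for GATA4 targets. Both this effect and the flat response are mechanistic expectations that you need to measure.

Finally, match the design to your question. The clone comparison reveals the consequences of sustained GATA4. For early targets, you need a real onset, so use transient transfection, a cumate switch or a host without tTA.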